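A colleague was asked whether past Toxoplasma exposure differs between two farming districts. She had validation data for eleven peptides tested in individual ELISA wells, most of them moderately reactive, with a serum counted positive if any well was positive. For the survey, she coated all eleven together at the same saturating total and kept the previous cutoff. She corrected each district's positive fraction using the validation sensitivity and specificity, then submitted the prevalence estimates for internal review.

Measure the combined well's own cutoff, sensitivity and specificity before reporting either prevalence. The validation describes a different assay. Peptides coated together usually yield less than a serum's strongest individual signal, even in antigen excess, probably through loss of two-armed binding. With moderate peptides, sensitivity can drop by twenty points or more.

Laboratories do not all see the same loss, particularly with small pools, so check it here. Run reference sera, including weak and single-peptide reactors, in both formats with identical detection reagents. Subtract individual no-peptide backgrounds, set the pool's cutoff from negatives, and estimate its performance on independent sera.

Then rescore the survey and calculate prevalence as (positive fraction + specificity − 1) / (sensitivity + specificity − 1), using the pool's values. Borrowing an inflated sensitivity understates prevalence in both districts and shrinks the absolute difference between them.

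If the pool misses too many positives, retest the survey in separate wells, or with a validated smaller mixture of only strong peptides.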